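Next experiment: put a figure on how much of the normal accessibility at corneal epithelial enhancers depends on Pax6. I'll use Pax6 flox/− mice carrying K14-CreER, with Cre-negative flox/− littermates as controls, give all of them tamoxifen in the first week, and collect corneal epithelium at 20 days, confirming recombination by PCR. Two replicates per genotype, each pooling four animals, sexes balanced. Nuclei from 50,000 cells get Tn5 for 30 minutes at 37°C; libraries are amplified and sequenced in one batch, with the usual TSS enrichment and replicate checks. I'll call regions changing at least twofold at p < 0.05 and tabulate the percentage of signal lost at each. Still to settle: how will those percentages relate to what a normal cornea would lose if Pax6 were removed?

They will generally understate what a normal cornea would lose, because the controls already lack one Pax6 copy. Cre-negative flox/− mice are heterozygous from conception, and the cornea is very sensitive to Pax6 dosage, with thin, abnormally differentiated epithelium in heterozygotes. This comparison measures the loss of the remaining copy from an already altered tissue.

For illustration, an enhancer with signal of 100 in normal cornea, 50 in flox/− and 30 after deletion would score as a 40% loss and miss the twofold cutoff, although it is 70% below normal. Enhancers fully open with one copy would be measured fairly, while the most dose-sensitive could already be closed and appear independent of Pax6. No single correction factor will work, and PCR and library checks won't reveal the shortfall.

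Change the cross to compare K14-CreER flox/flox mice with Cre-negative flox/flox littermates, all given tamoxifen, so that both groups start with two working copies. If keeping the present cross, add tamoxifen-treated flox/+ animals as the normal baseline, accepting that this difference includes developmental effects of heterozygosity.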